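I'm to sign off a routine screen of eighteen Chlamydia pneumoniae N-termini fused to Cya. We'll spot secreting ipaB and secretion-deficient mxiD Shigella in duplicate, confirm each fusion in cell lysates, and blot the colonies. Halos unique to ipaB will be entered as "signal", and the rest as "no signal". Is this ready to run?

The obvious concern is a fusion that never gets made, but the lysates cover that.

What bothers me is that seeing nothing becomes a definite entry. Wherever a method reveals only some true cases, that rule turns its misses into findings. Here, expressed fusions without halos can prove to be secreted in broth. Nobody knows why, so I can't pick out the affected ones beforehand, and our table would probably dismiss real signals.

I'll approve it once every fusion lacking an ipaB-only halo is booked for a liquid test. We'll split exponential cultures of both strains and blot for Cya, with supernatants concentrated about 25-fold relative to pellets. For each construct, cAMP receptor protein must remain with the cells, and IpaD must appear in the ipaB supernatant.

I'll also write in the scoring rule. Compared with known secreted and non-secreted fusions, a clear share must leave ipaB and not mxiD. A faint band from a hugely expressed fusion goes down as "no signal".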